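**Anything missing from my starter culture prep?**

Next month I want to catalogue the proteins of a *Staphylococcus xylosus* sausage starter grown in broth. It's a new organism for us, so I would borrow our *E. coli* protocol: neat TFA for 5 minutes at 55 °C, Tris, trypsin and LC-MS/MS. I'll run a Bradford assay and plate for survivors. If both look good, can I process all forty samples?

**Best answer:** What stands out is that you are moving TFA lysis to a new species with no check on peptide coverage. A staphylococcal preparation can show no survivors and a reasonable protein reading after TFA, yet give far fewer identifications than bead-beating would. Whether your starter behaves that way is an open question, so find out first.

Divide one culture into equal PBS-washed pellets, each equivalent to 2 mL at OD600 = 1, ideally three per method.

- Treat one set with 50 µL of TFA as planned, then add 450 µL of 2 M Tris base.
- Put the other in 500 µL of buffered 8 M urea, unheated. Beat with 0.1 mm silica at 6.5 m/s, three times for 45 seconds with 90-second breaks. Spin at 10,000 × g for 5 minutes and digest the supernatant on SP3 beads.

Confirm inactivation for both. Inject equal peptide masses with identical acquisition settings, and disable match-between-runs so that runs cannot borrow identifications. If peptide counts are comparable, use TFA for all forty. If TFA falls clearly short, or you cannot fit in the pilot, bead-beat them.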